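A hasty reader, finding extra dividing T cells in a mouse lymph node, would conclude that regulatory cells had failed to suppress them. Suppression can be real nonetheless, with the surplus probably reflecting cells kept from leaving. Any tally taken in one place can shift through departures as well as production.

We ask plate reader users to keep this in mind.

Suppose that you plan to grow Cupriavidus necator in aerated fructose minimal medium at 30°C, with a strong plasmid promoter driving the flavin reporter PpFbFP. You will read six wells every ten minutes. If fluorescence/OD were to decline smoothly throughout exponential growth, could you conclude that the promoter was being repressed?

Our instrument tallies fluorescent molecules in cells much as the immunologist tallies cells in a node. Slow exit would inflate that count, whereas protein breakdown would deflate yours, imitating repression.

That curve alone would therefore be insufficient. In E. coli in minimal medium, particularly with glycerol, strongly expressed PpFbFP and EcFbFP decline this way with no change in promoter activity. Degradation plays a role, and flavin limitation may too. Treat this as a possibility in your organism. We recommend iLOV, with a YFP or GFP strain on the same plate, matched for promoter, vector and medium. Report reduced promoter activity only if that benchmark also declines.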